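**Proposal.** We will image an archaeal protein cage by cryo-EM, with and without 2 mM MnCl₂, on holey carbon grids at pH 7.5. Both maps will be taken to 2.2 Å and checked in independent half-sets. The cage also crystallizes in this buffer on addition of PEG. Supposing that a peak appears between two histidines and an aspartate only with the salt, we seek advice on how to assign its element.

**Review.** A lone peak always raises the question of noise, but agreement between independent half-maps at this resolution would answer it.

The harder problem is that a with-and-without comparison reveals what a feature depends on, which may differ from what it is made of. Where the supplied component is weakly held, a minor component with greater affinity may contribute much of the signal.

In protein crystals, a His/carboxylate site that needs MnCl₂ can contain more zinc than manganese, although no zinc was added. Tighter binding is the probable reason. The evidence is thin, and whether it happens on your grids is only a suspicion. Still, the ligands are the same, and an ordinary cryo-EM map cannot reliably separate these metals. Labelling the peak manganese could therefore exaggerate its share and miss the main occupant.

I would use your crystals, and test the site for zinc as well as manganese, since a positive result at the manganese edge would leave the mixture unresolved. Grow them from the protein batch and salt stock used for the grids. List the metals by X-ray emission at about 12 keV, with and without MnCl₂. Then collect low-dose anomalous data on one crystal at 6.50 and 6.60 keV, at 9.60 and 9.70 keV, and around the edge of any other metal listed. With common phases and resolution, and peaks normalized to sulfur, each metal at the site should produce its own jump. Report every metal that does, and keep the cryo-EM assignment provisional, because packing and PEG may alter the proportions.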